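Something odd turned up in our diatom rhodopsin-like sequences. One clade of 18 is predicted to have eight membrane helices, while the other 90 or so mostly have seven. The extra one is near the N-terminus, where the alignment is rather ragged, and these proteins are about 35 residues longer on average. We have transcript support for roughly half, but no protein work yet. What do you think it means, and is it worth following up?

My best bet is that the extra helix is a signal peptide, which predictors often mistake for a membrane span. It's worth an afternoon of computing before any bench work. I'd consider these explanations in order:

1. It is a cleaved targeting sequence. Run SignalP and DeepTMHMM, then ASAFind or HECTAR, because diatom plastid proteins carry a signal peptide followed by a transit peptide. A consistent cleavage site with seven remaining helices would support this.
2. The predictor is miscounting. Even a generally accurate tool can repeat one mistake across 18 similar sequences. Which tools suit a family is hard to foresee, so run two or three with different algorithms, and check them on related rhodopsins of known structure.
3. The gene models start too early or include an intron. Check that reads cover the extension itself and join it in frame to the rest. An annotation error shared by 18 sequences is less likely, unless they came through one pipeline.
4. It is a real eighth helix, as found in enzyme rhodopsins. Realign the clade alone and look for a conserved hydrophobic stretch with no cleavage site, which AlphaFold packs confidently against the bundle.

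Also check that the retinal-binding lysine in the last helix is conserved.

If the extension holds up, I would follow it up, since either a distinct location or a new topology would be interesting. Express one or two transcript-supported members in Phaeodactylum with C-terminal GFP, with and without the extension. Imaging will show targeting, and N-terminal mapping by mass spectrometry can test cleavage more reliably than gel mobility.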